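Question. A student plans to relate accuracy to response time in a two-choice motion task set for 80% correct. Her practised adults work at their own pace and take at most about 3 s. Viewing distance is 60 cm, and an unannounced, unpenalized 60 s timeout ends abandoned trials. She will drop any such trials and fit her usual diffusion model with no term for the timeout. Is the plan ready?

Model answer. The plan treats a response limit as mere truncation. That can fail when people learn the limit and, probably by demanding less evidence, hurry to beat it. With windows near 1.5 s, accuracy can fall to roughly chance at the deadline while omissions stay rare, although labs disagree and such designs need checking individually.

For a limit to do this, it must press on decisions that are still under way. This one is twenty times the longest natural response, and a participant attending to the task will never encounter it. It only clears away abandoned trials. She should drop those and fit the model as planned.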